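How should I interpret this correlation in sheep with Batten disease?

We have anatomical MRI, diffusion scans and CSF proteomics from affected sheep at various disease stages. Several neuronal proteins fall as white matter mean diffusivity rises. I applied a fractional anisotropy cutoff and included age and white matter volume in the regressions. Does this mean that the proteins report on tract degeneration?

Possibly, but these animals' ventricles grow as disease advances. Extra fluid could thin out the proteins and contaminate tract voxels, lifting diffusivity. Your cutoff and covariates can leave both effects intact.

Fit ventricular volume against intracranial volume, take standardized residuals, and include them in each protein's regression, tract by tract, keeping the same sheep. Show the original and adjusted slopes with confidence intervals. Little change supports a relationship independent of ventricle size. A large reduction makes it inseparable from enlargement, without disproving it, since the disease drives enlargement too. Dilution itself remains a hypothesis.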